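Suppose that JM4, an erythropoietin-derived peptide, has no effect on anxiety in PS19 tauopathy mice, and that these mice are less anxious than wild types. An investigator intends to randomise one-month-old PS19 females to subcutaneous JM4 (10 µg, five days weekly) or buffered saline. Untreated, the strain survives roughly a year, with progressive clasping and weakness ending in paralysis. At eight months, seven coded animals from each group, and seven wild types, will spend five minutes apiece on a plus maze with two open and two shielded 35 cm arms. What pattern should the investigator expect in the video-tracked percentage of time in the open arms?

Let's start with what the maze measures. Mice generally prefer the shielded arms, and a less anxious mouse spends more of its five minutes in the open ones. On our assumptions, that puts both PS19 groups above the wild types, with nothing separating JM4 from saline.

Now, this strain eventually becomes paralysed, so we should ask whether we would be measuring legs instead of anxiety. A weak mouse could stall wherever it happened to be and return an extreme score. If JM4 preserved movement, that could even separate the two PS19 groups without any change in anxiety.

How bad would the weakness have to be? Walking more slowly is not enough, because we are scoring the share of time spent in each place, and slowing down in both kinds of arm largely cancels out. Several of our seven animals would have to be so impaired that they barely changed arms. We are testing at eight months in a strain that survives roughly a year, so we should expect some clasping and early weakness, with most animals still walking well. Clasping shows up when we lift a mouse by the tail, whereas the maze asks only for a short, level walk along 35 cm arms. An occasional advanced animal might add scatter, but it is unlikely to erase or reverse the group pattern. The same videos give us distance travelled and closed-arm entries, so we would see such an animal easily.

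So we should expect saline-treated and JM4-treated PS19 mice both to spend a greater percentage of time in the open arms than wild types, and to differ from each other only by sampling noise. That pattern reflects the strain's reduced anxiety, left unchanged by JM4.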